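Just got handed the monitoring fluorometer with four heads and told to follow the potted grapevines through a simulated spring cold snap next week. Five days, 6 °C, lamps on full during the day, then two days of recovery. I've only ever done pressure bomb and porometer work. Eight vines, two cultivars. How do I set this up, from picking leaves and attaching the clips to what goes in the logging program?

Keep the heads on two vines per cultivar throughout, and use predawn Fv/Fm (maximum photosystem II efficiency) as your main result.

1. Choose healthy, fully expanded leaves at similar nodes and light levels.
2. Clip between major veins, facing the upper surface, without shading the spot. Support heads and cables on stands.
3. Set the measuring light low, adjust gain to the manual's recommended signal range, and zero each head. Leave its actinic light off.
4. Start with a 0.8 s saturating pulse at about 4,000 µmol, using the lowest intensity that gives a plateau.
5. Log F, maximum fluorescence, yield, light and temperature. Pulse every 60 minutes by day and once just before lights on. More frequent flashes can inhibit leaves over days of cold and bright light, even though they add little light themselves.
6. Record two warm baseline days, expecting predawn values of 0.78 to 0.84, then keep the settings fixed through recovery.

Expect daytime yield to drop immediately in the cold. Falling predawn values indicate lasting photoinhibition, and their rebound measures recovery. The safe pulse rate for vines is uncertain, so check neighbouring tissue before dawn too. A much lower value under the head suggests the measurement is causing stress. In that case, move to a fresh spot and lengthen the interval on all heads.

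Two vines per cultivar gives only a tentative comparison, so borrow a handheld for those checks and daily predawn readings on all eight. Failing that, take one head round, marking its position first. Use other leaves for pressure bombing.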